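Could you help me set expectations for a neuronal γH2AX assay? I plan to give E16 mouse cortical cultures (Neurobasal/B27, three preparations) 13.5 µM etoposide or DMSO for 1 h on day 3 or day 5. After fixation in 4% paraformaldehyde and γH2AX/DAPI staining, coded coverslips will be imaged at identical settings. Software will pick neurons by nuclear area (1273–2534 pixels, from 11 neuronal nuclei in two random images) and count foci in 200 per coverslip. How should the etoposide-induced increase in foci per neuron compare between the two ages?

I'll start with what changes between days 3 and 5. Most E16 cortical neurons are already postmitotic by day 3, and at both ages they have topoisomerase IIβ, active transcription and the kinases that phosphorylate H2AX. I see no strong reason for two more days to transform their response to an hour of etoposide.

Could the size gate mislead me? Eleven nuclei make a thin calibration, and glial and neuronal nuclear areas overlap. However, E16 cortex in Neurobasal/B27 yields mostly neurons this early. If, roughly, glia rose from 5% to 10% of accepted cells and responded half as strongly, the mean increase would shift by only about 3%. A large distortion would need far heavier contamination.

Nuclei may also grow, so a fixed window could sample somewhat different neurons at each age. Still, it spans a twofold range of area, and losing neurons matters only if many are excluded and they respond very differently. That seems unlikely, particularly as the extremes include pyknotic nuclei and clumps that I would want removed. Comparing the area histograms with the gate at both ages would check this using the same images.

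I would expect a clear increase over DMSO at both ages, probably severalfold as a rough estimate, and of broadly similar size on days 3 and 5. Compare the etoposide-minus-DMSO difference within each age and preparation, since small shifts in a low baseline can exaggerate differences in fold change.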